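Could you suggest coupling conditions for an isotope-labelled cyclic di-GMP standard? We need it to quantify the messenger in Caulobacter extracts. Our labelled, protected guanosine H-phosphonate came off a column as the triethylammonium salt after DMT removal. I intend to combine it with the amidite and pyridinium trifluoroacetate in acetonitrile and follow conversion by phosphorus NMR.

Your intermediate was isolated as a triethylammonium salt after detritylation, so it may dissolve poorly in acetonitrile. A different activator would leave that problem untouched. Put it through dichloroacetic acid and pyridine anyway, trying a small portion first because supporting evidence is limited.

To the salt in dichloromethane (12 mL/mmol), add water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL/mmol). After 10 minutes, add pyridine (18 equivalents). Strip the solvent and co-evaporate three times from dry acetonitrile, with no wash or column. When the residue dissolves, add amidite (1.3 equivalents) and leave out the pyridinium trifluoroacetate.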